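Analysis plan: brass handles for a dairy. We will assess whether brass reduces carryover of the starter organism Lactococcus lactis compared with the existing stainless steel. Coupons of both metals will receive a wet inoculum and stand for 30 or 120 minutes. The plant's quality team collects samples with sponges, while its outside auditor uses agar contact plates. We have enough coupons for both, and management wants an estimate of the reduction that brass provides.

Each colony comes from a cell that survived both the metal and the sampling. Copper leaves many cells injured, and these probably recover when pressed onto gel but die during rubbing and stomaching. Contact counts on copper can thus exceed sponge or swab counts 100–1,000-fold, while nearly matching them on steel. A sponge recovery factor established on the plant's steel could badly understate survivors on brass.

1. We will assign separate replicate coupons to every combination of metal, method and time. Inoculum, sampled area, medium and incubation will match. A pilot will identify countable loads.

2. We will plate all the sponge liquid, using filtration if necessary. Blanks will be recorded as below detection and entered at the detection limit, with the resulting gaps and reductions marked as lower bounds.

3. For each metal and time, we will calculate G = mean log10(contact count) − mean log10(sponge count). The key quantity is G(brass) − G(steel), which estimates the gap beyond ordinary collection differences. A value of 2 means an additional hundredfold discrepancy.

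4. We will calculate efficacy as mean log10(steel count) − mean log10(brass count) within each method, with confidence intervals. Counts from the two methods will never be pooled.

5. A large G(steel) will prompt a review of collection technique. If the auditor's medium differs from ours, we will split one sponge extract between them to test for a medium effect.

6. Management will receive both labelled estimates. The sponge figure is closer to standard efficacy tests, while the contact figure includes more recoverable cells and will probably make brass look less effective.

The evidence for this behaviour is limited to a few laboratory conditions, and revival is inferred. Step 3 will establish the gap for this organism and alloy before any counts are converted. Which method better predicts transfer to hands is unknown.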